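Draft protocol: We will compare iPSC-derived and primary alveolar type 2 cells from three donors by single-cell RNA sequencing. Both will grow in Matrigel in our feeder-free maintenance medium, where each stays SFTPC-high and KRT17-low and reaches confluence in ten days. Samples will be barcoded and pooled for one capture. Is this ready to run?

Comments: Capture batches are the usual worry, but pooling removes that difference.

Unlike cells do share one recipe here, and a recipe can handicap whichever candidate it suits less. Adding glutathione, for instance, speeds some fungal enzymes while hiding others, probably by competing with their substrate.

That requires conflicting needs. In CK+DCI medium, primary cells need fibroblasts, yet MRC5 fibroblasts lower SFTPC and induce KRT17 in iPSC-derived cells, which must therefore grow feeder-free and, being faster, start later. Your medium preserves both identities without feeders, and the growth rates agree. Matching conditions is appropriate, so run it as drafted.

1. Plate both populations on the same day.
2. Feed them identically for ten days.
3. Dissociate, barcode, sort live cells and pool for capture.
4. Correlate expression over about 3,000 variable genes.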